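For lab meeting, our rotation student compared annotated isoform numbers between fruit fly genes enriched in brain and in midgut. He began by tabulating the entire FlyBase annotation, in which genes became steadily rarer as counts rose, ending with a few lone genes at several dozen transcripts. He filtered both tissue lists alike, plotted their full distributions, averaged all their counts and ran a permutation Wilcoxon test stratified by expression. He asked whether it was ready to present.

The analysis can go ahead. Top counts need special handling when an annotation stops sharply at some maximum, suggesting that further transcripts were discarded and the last value means "that many or more". His genome-wide table instead tapers to isolated high values, so that concern does not apply. The isoform-rich genes belong in both the means and the test, and the histogram needs no open-ended bin. He should present the work as it stands, as a comparison of annotated isoforms, which may differ from those each tissue produces.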